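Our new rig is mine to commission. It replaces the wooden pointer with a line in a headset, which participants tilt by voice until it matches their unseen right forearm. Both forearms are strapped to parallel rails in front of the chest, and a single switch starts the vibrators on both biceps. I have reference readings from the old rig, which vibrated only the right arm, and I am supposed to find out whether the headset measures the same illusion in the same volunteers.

A direct comparison would mix a change of display with a change of stimulus. Although the line represents only the right forearm, vibrating a parallel left arm should reduce the illusion by around a fifth. I could end up blaming the headset for a shortfall of 2–3° that comes from the nervous system.

I therefore need separate switches first, so that I can compare the rigs with right-only vibration. For later two-arm work, I want the left rail to swing outward about 90° without changing elevation, which should remove most of its influence.

To confirm this, I will randomise both rail positions with left vibration on and off, at least three times each, always vibrating the right. Each illusion is the baseline angle above horizontal minus the angle judged after 30 seconds of ongoing vibration, with baselines recovering between trials. The one-arm minus two-arm difference should be larger with parallel rails. Evidence for its size is slim, so I will rely on my own measurement instead of adding a fixed correction.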